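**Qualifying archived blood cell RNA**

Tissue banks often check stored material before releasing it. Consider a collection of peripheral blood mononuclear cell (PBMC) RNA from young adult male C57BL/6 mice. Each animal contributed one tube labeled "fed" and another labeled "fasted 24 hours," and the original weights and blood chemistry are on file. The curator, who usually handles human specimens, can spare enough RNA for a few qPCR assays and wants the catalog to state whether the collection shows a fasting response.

A quick verdict based on human markers could wrongly label this collection unresponsive. The PPARα targets that climb in human PBMCs behave differently in mice after a day without food: Cpt1a and Slc25a20 show no convincing gain, and Plin2 drops. Base the entry on the SREBP-1 pathway, which is repressed as insulin declines.

1. Assay Srebf1, Insig1 and Scd1 alongside stable reference genes, confirming that the fed tubes contain enough transcript to reveal a reduction.
2. Subtract mean reference Ct from target Ct to obtain ΔCt. Calculate fold change as 2^(fed ΔCt − fasted ΔCt).
3. Check the files for lower glucose and insulin, β-hydroxybutyrate of about 1 mM and weight loss near 13%.
4. Record a response if the files agree and all three genes have fold changes below one across the collection. If they stay level, examine baseline feeding, detection limits and cell composition.

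Bulk RNA cannot distinguish regulation within cells from a changed mixture of cells. Laboratories also disagree on these markers, so first verify them on fresh samples with a known feeding history.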